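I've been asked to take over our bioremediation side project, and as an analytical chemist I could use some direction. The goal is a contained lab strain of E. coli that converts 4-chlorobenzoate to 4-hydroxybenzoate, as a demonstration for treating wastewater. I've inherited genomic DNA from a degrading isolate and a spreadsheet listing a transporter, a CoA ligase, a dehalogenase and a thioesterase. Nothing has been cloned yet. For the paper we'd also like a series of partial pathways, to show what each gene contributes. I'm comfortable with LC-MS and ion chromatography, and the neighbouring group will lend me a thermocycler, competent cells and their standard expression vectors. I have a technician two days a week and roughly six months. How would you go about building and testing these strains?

I'd build the pathway backwards on one plasmid, adding the ligase last. Without both downstream enzymes, it can trap the cell's coenzyme A as dead-end thioesters, so those partial strains may sicken or accumulate mutations. With the transporter present, this may happen before you add inducer or substrate, since promoters leak and yeast extract contains traces of benzoate derivatives.

Spend the first month sequencing the isolate and setting up assays. Check the transporter, since some need three subunits. Over the next two months, have your technician amplify the genes and join them by Gibson assembly in a low-copy, arabinose-inducible vector, each with an E. coli ribosome binding site. Clone with 0.2% glucose to repress expression, and sequence every plasmid completely.

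For the paper, make the full pathway, four single omissions and an empty vector. Test the dehalogenase and thioesterase omissions in short assays, since CoA depletion confounds longer ones. These two may be harder to clone than the full pathway, though defined medium might help. If they won't clone, mix lysates of strains expressing one enzyme each.

Grow cells on glycerol, induce at OD 0.5 with 0.02% arabinose for four hours at 25 to 30 °C, then wash and resuspend at OD 5 in chloride-free phosphate buffer with glycerol and 1 mM substrate. Follow triplicates for 24 hours, expecting one chloride per 4-hydroxybenzoate, and look for thioesters in cell extracts by LC-MS.

That leaves three months for measurements and repairs, such as ordering codon-optimised versions of poorly expressed genes.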